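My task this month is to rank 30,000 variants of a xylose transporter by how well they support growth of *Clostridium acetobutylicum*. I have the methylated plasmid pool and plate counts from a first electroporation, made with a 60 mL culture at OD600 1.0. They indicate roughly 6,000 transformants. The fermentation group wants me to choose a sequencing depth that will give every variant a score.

The usual first move would be to order more reads, but sequencing cannot score variants that never entered cells. At least 80% of mine are missing.

I need to transform again with younger cells, harvested at OD600 0.2–0.25. I will scale the culture up fivefold, wash it twice in cold anaerobic sucrose-phosphate buffer, concentrate it 200-fold and include 10% DMSO. Yields can be around a thousand times higher, although labs see inconsistent benefits. I will measure mine with a control plasmid, confirm library coverage and only then choose the depth.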